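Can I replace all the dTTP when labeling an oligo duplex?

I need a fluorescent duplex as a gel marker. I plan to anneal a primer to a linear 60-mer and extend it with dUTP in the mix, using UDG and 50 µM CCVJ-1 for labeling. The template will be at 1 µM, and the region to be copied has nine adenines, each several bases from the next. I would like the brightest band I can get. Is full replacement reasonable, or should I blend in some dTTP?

Best answer: Yes, replace all of it. On a short template with adenines spaced like yours, lowering the dUTP fraction lowers the signal.

The case for using very little dUTP comes from long, one-pot rolling circle amplification of M13mp18 with UDG and CCVJ-1. There, high fractions are ahead for something like 100 minutes, but fractions below 2% finish brighter in extended runs. You are extending a primer along a short linear template. Each product has just nine positions that can receive uracil, and every thymine placed at one of them costs you a labeling site.

Crowding is no reason to dilute the dUTP either. Consecutive labels do reduce fluorescence in short duplexes, but a separation of two base pairs causes little or no loss. Your template already provides that room.

You can follow the ordinary procedure.

1. Anneal the primer to the template in your usual extension buffer.
2. Add dATP, dCTP, dGTP and dUTP at your normal concentrations, leaving out dTTP.
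3. Prepare a companion tube with dTTP in place of dUTP to show the background.
4. Extend with a polymerase that accepts dUTP, and give both tubes the same UDG and CCVJ-1 treatment. Nine sites on 1 µM product come to at most 9 µM, so 50 µM dye is a comfortable excess.
5. Measure both tubes. Fluorescence distinctly above the companion's shows that the labeling has worked.
6. Run a little of the product on a gel and image it before adding any general DNA stain, so that you can choose a loading amount from its own fluorescence.

There is no need for a long time course of different blends here. Make your marker with 100% dUTP.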